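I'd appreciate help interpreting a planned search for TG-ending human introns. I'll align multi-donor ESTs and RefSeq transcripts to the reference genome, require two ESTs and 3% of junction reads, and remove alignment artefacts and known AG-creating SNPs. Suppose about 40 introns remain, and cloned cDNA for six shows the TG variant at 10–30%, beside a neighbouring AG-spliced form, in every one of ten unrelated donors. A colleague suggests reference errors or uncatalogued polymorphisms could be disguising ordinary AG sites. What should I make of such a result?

Let's draw two neighbouring acceptors, one AG and one apparently TG, and ask how the TG could secretly be AG.

We can try an uncatalogued polymorphism first. If an occasional AG allele produced the variant, only carriers would show it. Even at 20% allele frequency, 36% of people are carriers, and the chance of drawing ten in a row is roughly four in 100,000.

That leaves a reference carrying an error or rare allele where nearly everyone has AG. Our cDNA can't exclude this, since two AG sites could also share splicing unequally. But finished reference sequence has roughly one error per 10,000–100,000 bases, and we need a specific A-to-T change at a specific position. Across some thousands of alternative acceptors, we'd expect around one or fewer. Rare reference alleles might add the odd case, but nothing approaching 40.

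So we should read this as real, rare use of TG acceptors, appearing as minor alternatives beside an AG site. The six are well supported, and most of the remainder are probably real too. Sequencing those six sites in the donors' genomic DNA would answer your colleague directly, and we'd expect homozygous TG.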